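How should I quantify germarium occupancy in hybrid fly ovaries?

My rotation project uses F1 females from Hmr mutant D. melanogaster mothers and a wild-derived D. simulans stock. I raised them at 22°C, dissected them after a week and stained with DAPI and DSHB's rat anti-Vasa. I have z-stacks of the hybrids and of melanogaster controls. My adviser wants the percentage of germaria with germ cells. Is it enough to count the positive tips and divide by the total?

That count could label nearly all your occupied germaria as empty. The rat monoclonal detects melanogaster Vasa but not simulans Vasa, and only the simulans protein has been seen in hybrid germaria and stage 2–3 egg chambers. Melanogaster Vasa comes on later, so stained older chambers, whole-ovary Western bands and bright controls offer no protection. The first step below matters most.

1. Restain with an antibody that recognizes Vasa from both species, confirming this on germaria from each parental stock. For a rabbit polyclonal, a starting point is 1:500 after 30 minutes of fixation in 3.7% formaldehyde, although polyclonals differ.

2. Choose laser power and gain using hybrid germaria. Simulans Vasa can be severalfold scarcer than melanogaster Vasa in hybrid ovaries, so settings suited to bright tissue may hide it.

3. Include the monoclonal as a co-stain. Take the germaria that are positive with the cross-reactive antibody and calculate the fraction lacking monoclonal signal. This estimates the miss rate for your cross.

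4. Verify empty germaria without relying on Vasa. Traffic jam marks somatic cells. Alpha-spectrin shows round spectrosomes in stem cells and cystoblasts, and branched fusomes in cysts. Call something a stem cell only if it has a spectrosome and sits in the niche, because differentiating cells can also occupy the tip.

5. Report occupied germaria over all germaria scored, along with the antibody and your rule for selecting ovaries. Say whether you included only developed ones. Until you restain, describe your existing negatives as lacking detectable melanogaster Vasa.

Expect plenty of true depletion as well, since most ovarioles may really lack germ cells. Also, the delay is a qualitative observation from a single cross, its cause is unknown, and the resulting error has not been measured. Your strain, temperature and age may behave differently, which step 3 will reveal.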